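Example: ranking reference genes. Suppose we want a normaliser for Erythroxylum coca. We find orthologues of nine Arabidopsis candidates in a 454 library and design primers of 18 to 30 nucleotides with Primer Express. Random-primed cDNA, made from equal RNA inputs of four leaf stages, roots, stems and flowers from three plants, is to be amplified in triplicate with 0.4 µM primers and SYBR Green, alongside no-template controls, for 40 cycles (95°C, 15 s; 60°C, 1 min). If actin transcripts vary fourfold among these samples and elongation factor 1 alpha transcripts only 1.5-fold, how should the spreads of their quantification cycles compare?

The quantification cycle depends on the logarithm of the starting amount. With product doubling each cycle, a fourfold range corresponds to log2(4), or 2 cycles, and a 1.5-fold range to about 0.6 cycles.

If the ranking came out wrong despite clean no-template controls, the likeliest hidden step would be primer design. Actin and elongation factor 1 alpha both belong to gene families, and a 454 library may miss some members. Primers could therefore amplify a paralogue, which SYBR Green would count as target. To reverse the ranking, however, an actin paralogue would need to be about as abundant as the target and vary in the opposite direction, or an extra elongation factor product would need to more than double the signal in particular tissues. Some co-amplification is plausible, but nothing here suggests such a pattern. Melting curves and amplicon sequencing would check product identity. Primer dimers matter less, since they would usually appear in the no-template wells and arise much later than the products of these abundant transcripts.

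The controls would also miss unequal amplification efficiencies. At 90% efficiency, though, the spreads become about 2.2 and 0.63 cycles, which barely changes the comparison. Differences in reverse transcription yield could add a few tenths of a cycle as a rough estimate, blurring the smaller spread, but they would affect both genes and are unlikely to close a gap of 1.4 cycles.

Actin should therefore span about 2 cycles and elongation factor 1 alpha about 0.6, making the actin spread roughly 3.4 times as wide before technical scatter is added. The samples with the most transcript will have the lowest cycle numbers. Elongation factor 1 alpha ranks as the more stable of the two and is the better normaliser for these tissues.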